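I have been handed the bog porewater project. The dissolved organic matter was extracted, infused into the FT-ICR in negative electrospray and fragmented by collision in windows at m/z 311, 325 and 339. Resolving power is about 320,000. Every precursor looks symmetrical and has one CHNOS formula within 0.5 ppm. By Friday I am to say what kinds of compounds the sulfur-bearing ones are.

A peak is m/R wide, about 1 mDa here, so closer compositions merge into one tidy shape. My CHOS peaks could therefore hide ions containing P, Cl or F, besides isomers. If I keep only losses that fit the formulas, I delete the evidence.

So I will recalibrate on CO₂ and H₂O losses, retain unassigned peaks, and subtract every measured product m/z from every singly charged precursor in its window. I need a large negative-mode reference loss list that includes phosphorus and halogens. I will match at ±0.2 mDa, adjusted to our standards.

The step I must not skip is sorting matches into fitting and contradictory before filtering. Where P, Cl or F losses beat decoys across several tolerances, I will flag the peak as possibly mixed or misassigned, reassign with those elements, and seek isotopologues or higher resolution. Only consistent precursors get described, as proportions of putative classes.

Such hidden ions have been inferred from little evidence, so I cannot predict how many I will find. Peaks that barely fragment remain untested.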